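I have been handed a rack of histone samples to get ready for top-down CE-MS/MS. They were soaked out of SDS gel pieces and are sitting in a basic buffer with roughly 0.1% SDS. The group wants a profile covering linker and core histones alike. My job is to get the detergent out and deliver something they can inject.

My reflex is acetone precipitation, but these tubes are basic. Base probably turns some acetone into reactive condensation products, and I could end up with +98 Da ladders that look like proteoforms. I could also see no H1, which defeats the purpose. Could I just work cold and fast? No, neither is reliable protection.

So I need trichloroacetic acid, which keeps H1 and leaves a pellet I can redissolve. I'll drip in one part of 100% (w/v) stock per three parts eluate to reach about 25%, ice it for 30 minutes, and spin at 10,000 × g for 10 minutes at 4 °C. With the pellet acidic, two quick cold acetone washes should be much less risky. Then I'll air-dry, dissolve in water and vacuum-dry, so that no acetone meets the final 50 mM ammonium acetate at pH 9.

The evidence behind this is slim, so a five-histone standard goes first. I'll compare bands and spectra before and after, looking for retained H1, any new satellites, and how much H4 I lose.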